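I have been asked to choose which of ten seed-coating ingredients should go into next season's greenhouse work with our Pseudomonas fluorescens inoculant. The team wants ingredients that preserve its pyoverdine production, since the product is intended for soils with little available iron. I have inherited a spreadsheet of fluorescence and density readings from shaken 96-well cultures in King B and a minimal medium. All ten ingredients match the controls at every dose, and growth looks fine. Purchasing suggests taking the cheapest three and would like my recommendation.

Choosing on price assumes that the ten really are equivalent, and I only know that they look equivalent in wells. Pyoverdine output depends partly on oxygen, which a shaken plate may supply poorly. If the controls were already held back, an ingredient that removes a quarter or even most of the output in an aerated culture could have passed. The second medium doesn't reassure me, since it sat in the same wells. I need flask results before we order.

I'll put 10 mL of the same minimal medium in 100 mL Erlenmeyers and shake them at about 180 rpm. All ten ingredients go in, because the spreadsheet cannot tell me which might respond. For each, I'll take the top screened dose that allowed normal growth.

Fresh plates must run at the same time, sharing the inoculum, medium, solvent, and temperature. Both formats need their own solvent controls and at least three biological replicates. I'll follow growth curves so that I harvest at equivalent phases.

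Some coatings are cloudy, so I need ingredient-only blanks. I'll subtract those from supernatant fluorescence and divide by culture density. Within each format, R is the normalized treated value over the normalized control value, and the percent loss is 100 × (1 − R). I'll put a confidence interval on each R and compare formats. I'll also compare the untreated cultures, since lower output in wells would suggest that the plate was limiting.

The team should agree on a tolerable change beforehand. Ingredients whose intervals exclude anything larger in both formats can compete on price. Where the formats conflict, I'll show both results and run a dose series in the one that responds before recommending that ingredient.

There is little evidence on how often plates mislead for this species, so all ten may pass. If some don't, mixing, dispersal, or sorption to plastic could explain the gap as well as oxygen. Blaming oxygen would take different fill volumes in identical flasks, ideally with dissolved oxygen readings. Performance on seeds remains a question for the greenhouse.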